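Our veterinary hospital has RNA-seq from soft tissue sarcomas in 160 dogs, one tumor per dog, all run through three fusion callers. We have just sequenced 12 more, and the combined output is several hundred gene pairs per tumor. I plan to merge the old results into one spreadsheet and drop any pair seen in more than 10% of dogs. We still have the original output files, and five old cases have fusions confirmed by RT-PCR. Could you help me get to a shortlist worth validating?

Keep the caller names when you merge. If any report counts, your noisiest caller sets the frequencies. Its false calls in unrelated dogs can push a real driver over 10%, deleting it even where all three callers agree.

1. Harmonize gene names and match pairs in either order, retaining each caller's orientation, breakpoints and read counts.
2. In old and new tumors alike, require two callers to agree within a sample. Demanding all three loses real fusions.
3. For each pair, divide the number of past dogs with such agreement by 160. Calculate each caller's own frequency too.
4. Remove pairs whose agreement-based frequency exceeds 10%, provided that is comfortably above your commonest driver's prevalence. Where only one caller reports a pair frequently, discount its vote and review the others' evidence.
5. Remove likely read-throughs between same-strand genes under 200 kb apart, and require four reads from at least one caller.
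6. Exempt known pathogenic pairs with two votes, and review their single-caller detections separately.

This way of counting needs local validation. Run your five confirmed cases, leaving each out of the table, with and without the exemption, and record which step loses any true fusion.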